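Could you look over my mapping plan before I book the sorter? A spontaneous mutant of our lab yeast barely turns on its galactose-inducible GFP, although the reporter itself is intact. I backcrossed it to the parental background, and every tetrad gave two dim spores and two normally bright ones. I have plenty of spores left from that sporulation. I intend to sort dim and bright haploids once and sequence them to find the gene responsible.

Book the sorter and use the spores you have.

I would advise differently for a polygenic trait in divergent strains. There, linked alleles pulling in opposite directions can hide one another, so spare time goes first to random mating and further meioses without selection. This can uncover and resolve loci that repeated sorting would miss. Not every lab sees that gain, so test it against a single-meiosis population if you ever map such a trait.

Your clean 2:2 segregation in a backcross points to one locus with a large effect. Nothing is canceling it, and more meioses would only delay you.

Induce the haploids, correct fluorescence for cell size, and collect about 100,000 cells from each class. Sequence both pools, an unsorted sample, and the parents. Look for a new variant that is nearly fixed among dim cells and nearly absent among bright ones. With so few differences between the parents, the candidate list should be short. Restore the normal allele in the mutant to confirm that induction returns.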